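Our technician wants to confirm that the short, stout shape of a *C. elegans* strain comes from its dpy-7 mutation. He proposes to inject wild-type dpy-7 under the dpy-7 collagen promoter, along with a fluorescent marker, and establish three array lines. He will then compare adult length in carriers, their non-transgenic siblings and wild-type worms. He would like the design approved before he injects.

The design is sound. Collagen drivers call for caution in sma-3 mutants, where rol-6p::sma-3 arrays can fail alone yet help alongside pharyngeal constructs. That outcome varies among labs and deserves a side-by-side driver check by anyone rescuing sma-3. Here, however, the missing product is the DPY-7 collagen itself, and its own promoter reliably drives rescue. He has no need for elt-3 or added pharyngeal drivers. He should compare animals of the same age in all three lines and inject as proposed.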